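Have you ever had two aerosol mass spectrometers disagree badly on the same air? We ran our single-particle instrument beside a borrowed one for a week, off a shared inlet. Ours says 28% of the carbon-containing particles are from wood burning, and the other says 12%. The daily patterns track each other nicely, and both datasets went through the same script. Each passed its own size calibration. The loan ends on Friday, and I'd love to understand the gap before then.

Gaps like this are common. My best bet is that ionisation differs, so the same script treats potassium differently in each dataset.

1. Compare potassium to carbon ion ratios and mass calibration for the same hours. If they're offset, recalibrate, match laser fluence where possible and set thresholds per instrument. Check the laser wavelengths too.
2. Compare fractions within matching size bins, since size calibration doesn't test detection efficiency. If the gap closes, scale both to a common size distribution.
3. Compare counts per class, since missing soot or organics inflates the wood share.

If the gap persists, check whether either instrument records partial spectra, which might omit peaks that some types need to count as carbon-containing. If so, recount using only complete spectra.

Before Friday, sample wood smoke and then traffic exhaust on both together, saving raw spectra and settings. That lets you retune the classification later, or at least derive a correction.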